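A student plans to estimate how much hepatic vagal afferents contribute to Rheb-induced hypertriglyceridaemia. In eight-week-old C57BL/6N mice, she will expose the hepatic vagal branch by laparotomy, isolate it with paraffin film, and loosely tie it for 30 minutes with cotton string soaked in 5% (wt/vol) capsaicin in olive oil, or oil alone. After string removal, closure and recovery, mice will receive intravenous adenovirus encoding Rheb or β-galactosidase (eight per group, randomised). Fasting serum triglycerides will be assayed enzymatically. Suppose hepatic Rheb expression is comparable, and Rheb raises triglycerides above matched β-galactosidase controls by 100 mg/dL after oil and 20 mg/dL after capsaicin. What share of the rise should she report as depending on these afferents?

The assay responds to glycerol released from triglycerides, so I first wonder about free glycerol in fasting serum. Matched controls subtract the shared background, and a glycerol change would have to be both large and specific to Rheb to explain an 80 mg/dL difference. That seems unlikely. If the afferents played no part, comparable Rheb expression should give a rise of about 100 mg/dL after either treatment.

Could capsaicin shrink that rise by reaching splanchnic sensory fibres instead? It would have to escape in sufficient quantity to disable a separate pathway. Here it is held in oil on a string, on a nerve isolated with film, and removed after 30 minutes, so I expect little spread. The oil group controls for surgery and tying, while the capsaicin β-galactosidase group accounts for any baseline shift caused by losing the afferents.

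She should report that about 80% of the rise, calculated as (100 − 20)/100, depends on capsaicin-sensitive afferents in the hepatic vagal branch. The remaining 20 mg/dL could reflect surviving fibres or another route.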